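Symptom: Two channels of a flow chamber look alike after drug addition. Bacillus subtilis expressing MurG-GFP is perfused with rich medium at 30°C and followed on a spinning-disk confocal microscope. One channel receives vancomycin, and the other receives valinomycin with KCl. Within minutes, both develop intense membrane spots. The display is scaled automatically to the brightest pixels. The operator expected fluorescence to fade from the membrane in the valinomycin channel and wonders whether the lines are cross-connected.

Likely cause: Both drugs normally produce large foci. Depolarization draws some fluid membrane domains together, and MurG stays with them. Automatic scaling can hide the dim signal that separates the treatments.

Remedy:

1. Use identical acquisition and display settings that reveal the small foci in untreated cells.
2. Load cells at an OD600 near 0.3. Use doses that cut growth by 50–70% without lysis, starting valinomycin near 10 µg/mL with 300 mM KCl. Run a matching medium control.
3. Inspect phase-dense cells at 10 and 30 minutes, using previously unexposed fields to limit bleaching.
4. Look between the bright spots. Small foci survive valinomycin, though they dwindle with time. They disappear with vancomycin. Nisin additionally moves MurG into the cytosol.

If doubt remains, confirm depolarization with DiSC3(5) and GFP-MinD. Then overlay GFP-MreB frames taken 30 seconds apart. Unclustered, membrane-bound MreB should keep moving with valinomycin and stop with vancomycin. These checks are more specific than the qualitative MurG patterns, which you should verify under flow against batch-treated cells.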